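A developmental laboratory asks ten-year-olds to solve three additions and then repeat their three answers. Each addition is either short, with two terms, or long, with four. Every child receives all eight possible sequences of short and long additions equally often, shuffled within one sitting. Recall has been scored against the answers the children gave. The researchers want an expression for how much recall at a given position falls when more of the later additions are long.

Start with what determines an answer's recall. At a given position, write the probability approximately as

P = a − cL − fN,

where L is 1 if the answer's own addition was long and 0 otherwise, and N counts later long additions. The cost c allows for children's poorer recall of multi-step answers, while f represents forgetting.

Let q(N) be the proportion of answers at delay N that came from long additions. Averaging and subtracting gives

mean P(N) − mean P(N + 1) = f − c[q(N) − q(N + 1)].

If all lists had the same number of long additions, q would fall as N rose. The observed drop would then understate f and could even change sign.

Here, however, all eight sequences occur equally often. Thus q is one half at every delay, the bracket equals zero, and the ordinary difference in means estimates f. Preceding lengths are balanced too.

So simply compare mean recall across zero, one and two later long additions at position one, and across zero and one at position two. Calculate the differences within each child, and check that the positions agree before pooling. The loss reflects both elapsed time and interference.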